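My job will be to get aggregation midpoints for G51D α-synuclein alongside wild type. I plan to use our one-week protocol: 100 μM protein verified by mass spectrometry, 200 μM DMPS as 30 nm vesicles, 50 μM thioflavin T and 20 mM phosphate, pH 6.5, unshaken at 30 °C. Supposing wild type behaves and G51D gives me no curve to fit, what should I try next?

The obvious fear is a wrong or truncated protein, but the mass check covers that. What I haven't justified is giving an altered sample only the time allotted to a normal one. Until a lag ends, there is no telling it from inability. Resistant bacteria can leave an antibiotic disk's zone spotless overnight and dot it with colonies by 40 hours. My week could be that overnight reading, and if I reacted by shaking or adding seeds, I'd abandon conditions that were going to work.

So I should try waiting. G51D can stay flat here for 165–200 hours, with a midpoint near 280, and go from dimmer than wild type to at least fifty times brighter. I'll program 600 hours and not consider stopping before 400, using foil seals and 0.01% sodium azide. Wild type must sit below 1% of the detector range, or clipping could falsify my midpoint. Since structure can move while the trace doesn't, I'll also set aside wells for circular dichroism and electron microscopy at 200, 400 and 600 hours.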